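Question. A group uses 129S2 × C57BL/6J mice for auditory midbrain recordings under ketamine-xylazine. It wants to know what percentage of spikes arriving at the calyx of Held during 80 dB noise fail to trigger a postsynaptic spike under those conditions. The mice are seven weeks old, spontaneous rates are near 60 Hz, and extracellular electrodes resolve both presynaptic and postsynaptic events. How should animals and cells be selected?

Model answer. The system is active before stimulation, which can conceal the effect of adding more. In the same way, cells whose interferon pathway is switched on by platelet lysate probably show reduced fold responses to drugs. Spontaneous firing probably leaves hybrid calyces tonically depressed, so measuring sound-evoked depression calls for young C57BL/6J adults and cells below 20 Hz.

Such masking, however, affects a change from baseline. This group wants an absolute failure rate during sound. Any tonic depression is part of the condition it wishes to describe, and cannot falsify the count.

It should use its own hybrids and sample well-isolated cells regardless of spontaneous rate. For each cell, count presynaptic spikes during noise and report the percentage with no postsynaptic spike.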